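In HeLa cells expressing a recruitable Cdc42 activator, a Cdc42 sensor with two back-to-back WASp CRIB domains is already on the plasma membrane before stimulation. A sensor with a single domain starts in the cytosol and moves to the membrane upon stimulation.

Repetition may amplify an affinity of the domain for membrane lipids. Alternatively, the tandem may detect Cdc42 that is already active, especially with an activator overexpressed.

Either way, fuse one WASp CRIB to dimericTomato, which roughly doubles the single domain's response. Expect about a third of the cytosolic signal to leave when the activator is recruited in HeLa cells. Sandwiching the fluorescent protein between two domains gives a smaller gain. Both designs partly prevent prelocalization. The dimer responds to activation of endogenous Cdc42 but not Rac or Rho, although WASp CRIB binds overexpressed active Rac1.

One way to compare designs is to recruit the activator ITSN1(DHPH) to the membrane with 100 nM rapamycin for about five minutes. Calculate cytosolic depletion as 100 × (1 − after/before) from background-corrected intensities, and use a membrane marker to exclude shape changes.

Tandem prelocalization is not established for other CRIB domains, linkers or cell types, so image any new tandem at rest, with and without the activator construct. If a membrane rim needs the activator, suspect real Cdc42 activity. If it persists, mutate both domains to abolish Cdc42 binding. A surviving rim indicates off-target binding, so change the design. A lost rim points to binding of Cdc42 or a related GTPase. If the rim reflects GTPase binding, keep the tandem provided it still responds well to Cdc42 activation and not to Rac activation.

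Compare formats for each new domain. N-WASP CRIB improves as either a sandwich or a dimer, whereas TNK2 and Pak4 CRIBs relocate poorly in both.

Plain repeats remain right for the rhotekin-based Rho sensor, which relocates reversibly with three copies in HEK293T cells. For a WASp-based Cdc42 sensor, start with a single CRIB domain fused to dimericTomato.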